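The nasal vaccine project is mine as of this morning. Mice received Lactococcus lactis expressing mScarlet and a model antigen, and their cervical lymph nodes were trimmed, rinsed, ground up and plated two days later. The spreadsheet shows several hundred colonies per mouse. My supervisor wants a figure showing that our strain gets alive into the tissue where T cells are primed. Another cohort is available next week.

What could those colonies have come from? The grinder also received the capsule and stubs of lymphatic vessels, which rinsing is unlikely to clear. Bacteria stuck there can give hundreds to a thousand colonies with almost none inside. I need to see where ours sit.

I'll split next week's cohort between plating and imaging, both on day two. Imaging nodes keep their adjacent tissue. They get 4% paraformaldehyde and then 30% sucrose, each for 24 hours at 4°C, before I freeze them and cut 10 µm longitudinal sections at several depths. Expected sightings equal bacteria per node times the fraction imaged, so low counts may mean cutting everything.

I'll stain for B220, CD3 and nuclei, and tile complete sections at 40×, edges included. The essential job is assigning every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone, mouse by mouse. I also need nonfluorescent-strain controls and a reporter retention check without selection.

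Growth plus bacteria in those zones supports live delivery that day. If they are all peripheral, my figure can only claim drainage.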